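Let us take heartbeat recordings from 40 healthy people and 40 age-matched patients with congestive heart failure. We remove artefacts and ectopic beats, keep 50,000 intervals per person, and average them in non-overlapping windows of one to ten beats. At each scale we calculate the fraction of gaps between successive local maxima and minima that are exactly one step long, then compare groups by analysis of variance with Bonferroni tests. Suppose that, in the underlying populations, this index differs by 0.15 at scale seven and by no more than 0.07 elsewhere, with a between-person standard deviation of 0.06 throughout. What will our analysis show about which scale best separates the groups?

The outcome depends on how the lead at scale seven compares with sampling error. With 40 people per group and a standard deviation of 0.06, each group difference has a standard error of 0.06 × √(2/40), or about 0.013. The difference of 0.15 is therefore about eleven standard errors, while a difference of 0.07 is about five.

One concern is that averaging leaves fewer points, so noise at coarse scales could change the ranking. However, 50,000 intervals still give about 7,100 points at scale seven and 5,000 at scale ten. If roughly half are turning points, each fraction rests on a few thousand gaps and has a rough counting error of 0.01. Even doubling that for serial dependence, and adding it to the stated variation, raises the standard deviation only to about 0.063. The error would need to approach the between-person spread to matter, which would require far shorter recordings.

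Another concern is that choosing the best of ten scales could reward a lucky result. Scale seven leads by at least 0.08, and the standard error of that lead is about 0.019 if scales are independent. That is a margin of more than four standard errors, leaving a chance well below one in a thousand that any rival shows a larger difference. Positive correlation between scales, likely because they share recordings, would make the ranking more stable still.

The analysis should therefore identify scale seven as the best separator, with a difference near 0.15, a 95% confidence interval of roughly ±0.03, and a standardized effect of about 2.5, compared with at most about 1.2 in the populations at other scales. It will easily survive Bonferroni correction. Other scales with differences above roughly 0.04 may also be significant, so scale seven should stand out by effect size without necessarily being the only significant scale.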